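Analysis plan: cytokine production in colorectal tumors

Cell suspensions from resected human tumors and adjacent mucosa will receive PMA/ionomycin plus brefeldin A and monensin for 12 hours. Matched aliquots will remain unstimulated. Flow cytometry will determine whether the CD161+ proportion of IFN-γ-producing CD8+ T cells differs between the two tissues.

CD161 will be stained after permeabilization, because stimulation appears to drive it inside cells and surface staining would undercount positives. Following Foxp3 buffer treatment and Fc blocking, clone DX12 and anti-IFN-γ will be applied together in permeabilization buffer for 30 minutes at 4°C. The endpoint will be CD161+ IFN-γ+ CD8+ T cells divided by all IFN-γ+ CD8+ T cells, reported as combined surface and intracellular expression. Since complete recovery is unproven, both staining orders will first be compared in stimulated and unstimulated aliquots of each tissue.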